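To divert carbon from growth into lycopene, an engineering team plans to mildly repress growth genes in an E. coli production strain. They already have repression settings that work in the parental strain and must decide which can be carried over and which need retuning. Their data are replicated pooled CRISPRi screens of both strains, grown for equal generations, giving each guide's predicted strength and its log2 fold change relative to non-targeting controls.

Retuning is needed where sensitivity has changed, so consider how a change reaches the counts.

Repression slows growth, and depletion increases until it plateaus. For predicted strength s between 0 and 1, model this as f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. Guides predicted at zero can still repress, so fit with f(0) free and negative M allowed.

Define D(s) = f_producer(s) − f_parent(s). The area score is the mean of D.

For a very sensitive gene, both curves reach the same floor by some small strength w. Beyond w, D is approximately zero. If the gap below w averages d, then

area ≈ w × d.

Thus the more sensitive the gene, the less area a given gap produces. D(0) carries no factor of w and retains the signal, provided the weakest guides have not also saturated.

It follows that the team should compute both scores, bootstrap 95% intervals with replicate variation, and flag the union of genes where either excludes zero. Area alone could approve settings that stall the producer. Fully saturated genes remain unresolved, and individual weak-guide tests should confirm important calls.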